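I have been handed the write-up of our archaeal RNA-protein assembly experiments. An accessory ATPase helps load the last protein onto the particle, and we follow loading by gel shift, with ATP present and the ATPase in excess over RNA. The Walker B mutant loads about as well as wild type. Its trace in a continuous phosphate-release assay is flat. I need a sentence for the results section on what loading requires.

That flat trace only tells me that little phosphate escapes. The mutant could split one ATP and keep both products, and with enzyme in excess, once may be enough. I will incubate mutant complexes with alpha-labelled ATP under single-turnover conditions, denature them to free bound nucleotide, and measure ADP/(ADP + ATP) by thin-layer chromatography beside wild-type and no-ATPase controls. ADP above background would mean that it still cleaves. For now I will write that the mutant supports loading and repeated turnover appears unnecessary, leaving binding and a single cleavage open.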